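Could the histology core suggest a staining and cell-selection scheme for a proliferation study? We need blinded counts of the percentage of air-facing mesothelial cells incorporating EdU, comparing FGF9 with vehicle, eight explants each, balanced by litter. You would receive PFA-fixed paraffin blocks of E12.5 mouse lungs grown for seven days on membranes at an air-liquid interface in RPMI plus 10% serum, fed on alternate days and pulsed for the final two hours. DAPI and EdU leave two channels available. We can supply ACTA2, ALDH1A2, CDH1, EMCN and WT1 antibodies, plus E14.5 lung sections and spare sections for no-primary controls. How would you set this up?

WT1 and ALDH1A2 are the obvious choices for the two free channels, with EdU scored among marker-positive cells. But why do they identify mesothelium? In freshly fixed embryonic lung, they are expressed in a thin surface layer maintained by its normal surroundings, so position and expression agree.

These explants will have spent seven days in serum with their upper surface exposed to air. Mesothelial cells in culture can reduce those markers and acquire ACTA2, and FGF9 may itself influence that change. A marker gate could therefore select different subsets in the two arms, altering the EdU percentage without any change in proliferation. Requiring both markers, or excluding ACTA2-positive cells, would compound the risk.

Would the controls reveal this? E14.5 sections show that an antibody works on uncultured tissue, and no-primary sections show background. Neither establishes that cultured mesothelium retains its antigens. Blinding and litter balance protect against other biases, but cannot repair a denominator that depends on treatment.

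Position is a safer basis, since the air-facing surface can be recognised in sections cut perpendicular to the membrane. What else could lie there? Airway epithelium might break through, and CDH1 would identify it by strong junctional staining. Endothelium is less likely to form a surface sheet and would usually appear as vessels beneath it. Exposed mesenchyme is harder to exclude, and none of these antibodies proves lineage, so WT1 is most useful as supporting evidence.

I would stain for DAPI, EdU, CDH1 and WT1. On coded, systematically spaced sections, select every nucleus in the outermost flattened, CDH1-negative layer on the air-facing side, omitting torn areas and the membrane contact zone. Make this selection with the EdU and WT1 channels hidden, then score EdU and calculate one percentage per explant, comparing the arms with litter accounted for.

Record WT1 in those same cells afterwards, without using it for inclusion. If it is widely retained in both arms, report the result as mesothelial proliferation. If it is sparse or differs between arms, keep the same counts but describe them as proliferation of non-epithelial surface cells.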